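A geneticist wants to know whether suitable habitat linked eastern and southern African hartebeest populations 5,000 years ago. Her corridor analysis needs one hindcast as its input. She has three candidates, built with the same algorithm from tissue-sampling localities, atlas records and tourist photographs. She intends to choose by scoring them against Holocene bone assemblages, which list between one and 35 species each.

1. Should she expect better discrimination if she keeps only the long species lists?

No. Although a short list is weak evidence of absence, removing species-poor sites lowers specificity, AUC and the true skill statistic (TSS) for hartebeest hindcasts tested on these faunas. The likely reason is that rich sites lie disproportionately in predicted habitat, so the discarded sites include many correctly predicted absences.

2. If precision rises after those sites go, are the corridors more credible?

No, because the maps have not changed. Precision, sensitivity, F2 and Sørensen all tend to rise with filtering. A higher prevalence, meaning the share of sites containing hartebeest, can by itself lift precision, F2 and Sørensen.

3. How should she pick her input?

She should score all sites, freeze the predictions, and rescore at successively higher minimum species counts, ending at about five to ten. Differences among training datasets persist as absolute scores shift, so she compares candidates within each cutoff. She reports the unfiltered and filtered results with their prevalence, and builds the corridors from the consistent leader.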